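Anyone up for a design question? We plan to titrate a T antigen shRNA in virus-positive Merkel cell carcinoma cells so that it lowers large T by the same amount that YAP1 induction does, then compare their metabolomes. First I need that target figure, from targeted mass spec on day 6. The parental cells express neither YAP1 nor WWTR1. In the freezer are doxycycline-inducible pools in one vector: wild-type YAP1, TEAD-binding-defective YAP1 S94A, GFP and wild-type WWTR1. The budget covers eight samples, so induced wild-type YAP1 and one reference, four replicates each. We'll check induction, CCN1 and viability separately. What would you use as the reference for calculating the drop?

The shRNA is meant to reproduce the whole fall in large T caused by inducing YAP1, so the reference should share the incidental parts of that treatment while contributing no YAP1 activity.

Uninduced YAP1 cells have the attraction of being the very same pool. However, they would miss six days of doxycycline, which can affect mitochondrial translation and growth, and any leaky expression would matter in cells that normally have no YAP1. Parental cells would differ in transduction and selection as well. Either comparison could put something other than YAP1 into your figure.

S94A looks like the closest match, with the same vector, the same drug and nearly the same protein. But it retains the WW domains and other interaction surfaces, and in these cells all of those would be new activities. If any of them changes large T, using S94A as the baseline would remove that part of the effect. It would tell you the TEAD-dependent drop, which need not equal the total you want to match. A flat CCN1 result would not settle this, since CCN1 reports TEAD activity. WWTR1 is less suitable still, because it engages the same TEADs and may lower large T itself.

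Induced GFP shares the vector, selection, doxycycline exposure and the burden of making an extra protein. It is a separate pool, but pools average over integration sites, so a large founder effect on T antigen is much less likely than with clones. GFP could stress cells at high expression, and dying cells in either arm could distort the protein measurement, but your viability check already covers serious toxicity. The induction and CCN1 checks likewise cover a YAP1 pool that responds poorly. None of this justifies giving up replicates for a third group.

Use the GFP pool, given the same doxycycline and harvested on day 6, with four replicates against four of induced wild-type YAP1. Your target fractional knockdown is one minus the ratio of large T in YAP1 cells to that in GFP cells.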